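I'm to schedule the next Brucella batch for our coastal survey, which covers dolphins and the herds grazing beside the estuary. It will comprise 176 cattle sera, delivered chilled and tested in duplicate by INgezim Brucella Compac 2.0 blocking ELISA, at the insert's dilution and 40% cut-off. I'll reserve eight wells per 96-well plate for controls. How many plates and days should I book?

The count holds only if the printed settings hold, and this project uses one inhibition assay across very different animals. Such assays mistake stray interference for target when a sample has more background than they were calibrated to tolerate. With dolphins, livestock dilutions inflate the positives, probably through cross-reactive or nonspecific blocking, and I'd need time to verify the provisional 1:20.

That trouble requires a mismatch between the serum tested and the serum the settings were made for. These tubes all come from cattle, for which the kit is designed, so there's no mismatch and no titration to schedule.

Eighty-eight free wells take 44 sera in duplicate, making four plates exactly. I'll book four plates and one bench day, follow the insert's cattle instructions, and score at 40%.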